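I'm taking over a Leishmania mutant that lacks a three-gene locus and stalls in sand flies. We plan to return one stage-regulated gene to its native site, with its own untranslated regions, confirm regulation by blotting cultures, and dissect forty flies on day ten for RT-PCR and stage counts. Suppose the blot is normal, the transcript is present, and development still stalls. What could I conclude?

Both checks stop short of the thing I need, which is protein inside the fly. An early sign can stay healthy while a later step fails, so relying on it overstates success. Certain mutant mice, for instance, still stain for the liver enzyme that activates carbon tetrachloride, yet show no detectable injury, possibly because they activate too little.

My transcript is that kind of stain. I could credit the construct with working, and dismiss a gene that was never tested.

In Leishmania, even a native-site add-back that behaves normally in culture can make RNA but no detectable protein in the fly, for unknown reasons. So I'll immunostain gut-derived cells beside wild type and an intact whole-locus add-back, comparing like stages and taking background from the deletion. If the protein is properly expressed and only the whole locus rescues, I can write "insufficient alone". If it's missing from stages that should have it, I'll suspect the construct. If those stages never appear, its absence could be cause or consequence of the stall. With only the planned checks, I can write just that this construct did not rescue.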